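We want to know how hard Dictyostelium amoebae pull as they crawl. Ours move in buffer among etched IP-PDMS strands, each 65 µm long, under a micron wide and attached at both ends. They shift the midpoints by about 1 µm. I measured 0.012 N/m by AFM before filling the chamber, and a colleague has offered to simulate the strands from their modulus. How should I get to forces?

Remeasure the stiffness in buffer, because immersion alone can soften such strands about sixfold. Push sideways at midspan with a calibrated tipless cantilever of stiffness k_c and tilt θ. Calculate k = k_c/[(S − 1)cos²θ], where S is the slope on rigid substrate divided by that on the strand, then multiply by displacement.

Your apparent 12 nN is provisionally about 2 nN, though that factor rests on one design. Do not substitute or rescale with the simulation: even wet strands can be three to eight times stiffer than models without prestress predict.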